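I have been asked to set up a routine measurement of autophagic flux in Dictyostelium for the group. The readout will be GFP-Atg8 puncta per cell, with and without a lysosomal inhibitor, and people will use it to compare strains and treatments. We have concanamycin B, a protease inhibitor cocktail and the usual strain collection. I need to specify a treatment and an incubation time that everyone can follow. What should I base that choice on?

My instinct is to pick the time that gives the most puncta in wild type. But that tells me only that the drug does something. It cannot tell me whether all of it depends on autophagy. For that I need cells that cannot form autophagosomes, which means the atg1 knockout with the same GFP-Atg8 reporter.

This matters for concanamycin B. At 1 μM, an hour leaves the knockout without a clear change, but it doesn't clearly block flux either. A clear block takes about two hours, and that exposure mildly changes the knockout's puncta count too. Whatever lies behind the change, I cannot call it canonical flux.

So I will pilot both strains together.

First, I will set up drug and vehicle dishes of each at one, 1.5 and two hours, using 1 μM concanamycin B. My starting candidate is 1.5 hours. It is a workable compromise, although I have no assurance that the knockout is unaffected then.

Second, I will include EDTA-free protease inhibitor cocktail for one hour at 2.5 times the recommended concentration, with its own vehicle. With that treatment I expect wild-type puncta to roughly double and the knockout to accumulate almost none.

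Third, I will count every sample the same way and repeat the whole pilot on independent cultures.

Fourth, I will work out inhibitor minus vehicle for each strain. I must judge that change and not the raw number of dots. The knockout's change counts against a treatment if it is appreciable next to the wild-type effects we want to interpret.

Fifth, I will choose an exposure that gives measurable wild-type accumulation and stops short of affecting the knockout. The block may be incomplete, so we will report relative flux.

The group protocol will state that exposure, include the knockout in any pilot for new conditions, and tell people not to stretch the incubation for a larger signal.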